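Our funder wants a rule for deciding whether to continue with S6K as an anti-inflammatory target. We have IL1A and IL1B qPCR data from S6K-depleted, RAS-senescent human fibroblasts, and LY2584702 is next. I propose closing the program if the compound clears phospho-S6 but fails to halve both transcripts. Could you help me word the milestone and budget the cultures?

That rule would probably close the program even if S6K controls these genes. Expect only slight cytokine reductions from LY2584702 despite strong phospho-S6 suppression. Depleting either kinase does the reverse, lowering cytokines while the marker scarcely moves.

Budget for a 20% reduction, which is a planning assumption corresponding to 0.32 cycles. Fund a pilot of independent inductions, each shared between compound and vehicle, to obtain the standard deviation s of paired ΔCt differences. Then cost 9.5(s/0.32)² + 3 pairs, giving 80% power at two-sided α = 0.025 for each gene. At s = 0.35, you would pay for 15, three times what a halving requires. Include Torin1 and combined S6K1/2 knockdown arms.

Word the milestone this way: "The assay is valid if both positive controls lower the transcripts and the compound suppresses phospho-S6 while preserving phospho-4EBP1 and arrest. We will drop the compound if its 97.5% confidence intervals exclude a useful reduction. We will judge the target separately, using depletion."

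The evidence for weak inhibition rests on one compound in one model, so reserve money to pilot other inhibitors or degraders.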